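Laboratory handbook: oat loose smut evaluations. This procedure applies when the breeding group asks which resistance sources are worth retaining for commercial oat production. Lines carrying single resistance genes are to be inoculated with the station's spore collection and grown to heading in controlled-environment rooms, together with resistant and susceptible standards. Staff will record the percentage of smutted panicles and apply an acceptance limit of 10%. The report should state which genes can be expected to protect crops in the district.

Do not remove a gene on its growth room score until that score has been checked against outdoor performance. In wheat common bunt, long cold treatment followed by greenhouse growth makes several field-effective genes miss a 10% limit, possibly by favoring infection and weakening those genes. Whether our oat procedure does anything similar is a matter for the steps below.

1. **Run every line we rely on in both the rooms and a local nursery for one season.** This is the essential step, because the report concerns crops grown outside.

2. **Inoculate all seed from a single spore batch.** With separate batches, a difference in inoculum could be mistaken for an effect of the setting.

3. **Sow two randomized field blocks, and grow similar plant numbers indoors.** In a small sample, a few panicles can move a line across the limit.

4. **Include the susceptible standard in both places.** It shows that infection succeeded. Well-behaved standards cannot vouch for the other lines, and in bunt they look normal while individual genes change verdict.

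5. **Score both sets alike and tabulate pass or fail for each line.** Count a panicle with any smutted spikelet as diseased, and fail a line above 10%. Do not substitute a correlation coefficient, which can be high even when several lines pass in one place and fail in the other.

6. **Hold any gene that fails only in the rooms.** Our provisional practice is to follow the nursery result, repeat it in a second season and meanwhile use the gene with other effective genes. Those partners offer cover should it prove weaker at another site or in later years.

7. **Assign the routine test.** Use the rooms for rough ranking and for genes whose verdicts agree. Send the conflicting lines back to the nursery, and keep their seed in the crossing collection.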